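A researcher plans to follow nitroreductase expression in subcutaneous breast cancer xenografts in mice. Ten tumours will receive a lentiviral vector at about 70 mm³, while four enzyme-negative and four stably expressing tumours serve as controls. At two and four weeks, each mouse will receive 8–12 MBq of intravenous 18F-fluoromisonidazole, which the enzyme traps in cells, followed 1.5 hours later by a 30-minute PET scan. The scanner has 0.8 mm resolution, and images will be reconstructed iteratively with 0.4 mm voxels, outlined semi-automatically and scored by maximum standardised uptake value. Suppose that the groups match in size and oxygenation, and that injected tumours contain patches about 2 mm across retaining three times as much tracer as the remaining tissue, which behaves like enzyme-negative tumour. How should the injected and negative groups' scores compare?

Maximum standardised uptake value comes from clinical imaging of lesions that are often centimetres wide. It relies on the hottest region being large relative to the scanner's resolution, so that blurring does not dilute its peak. Millimetre patches would fail that condition on a clinical scanner, but here a 2 mm patch spans two and a half resolution widths and five voxels. For a spherical patch and Gaussian blur of 0.8 mm, the centre retains roughly 95% of its excess signal. Even if reconstruction and motion worsened the effective resolution to 1.2 mm, roughly 70% would remain, leaving a peak about 2.4 times the surrounding tissue. Erasing the contrast would take blurring over several millimetres, which is unlikely with fluorine-18 in a subcutaneous tumour.

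The measure also relies on the hottest voxel reflecting uptake more than noise. Small voxels and iterative reconstruction can inflate maxima, including those of negative tumours. However, 8–12 MBq and a 30-minute acquisition should give adequate counts in a mouse, and matched size and oxygenation give both groups similar opportunities for noisy or hypoxic peaks. These could narrow the ratio somewhat, but are unlikely to rival a threefold increase.

The injected tumours should therefore score clearly higher than the negative ones, by roughly two- to threefold, at each scan where such patches are present. Patchiness dilutes a whole-tumour mean, whereas the maximum needs only one adequately resolved patch. The score will indicate the strongest local enzyme activity, without showing what fraction of the tumour was transduced.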